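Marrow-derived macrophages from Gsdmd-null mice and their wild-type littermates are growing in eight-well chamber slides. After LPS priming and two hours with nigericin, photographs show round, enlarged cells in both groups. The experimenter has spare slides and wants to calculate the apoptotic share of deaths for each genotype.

Counted apoptosis equals true apoptosis minus the apoptotic cells that look lytic. Nigericin can inflate that last term in knockouts, probably through osmotic swelling, enough to reverse the conclusion. Reduce it by filming the spare slides with 5 mM ATP.

Caspase-3/7 reporter positives include both apoptotic and pyroptotic cells, so separating them requires time. Subtract each cell's reporter onset from its propidium iodide onset. Count shrinking, fragmenting cells as apoptotic when that difference is positive and clearly exceeds wild-type values.

Laboratories disagree on the trigger effect, so verify it in paired chambers.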